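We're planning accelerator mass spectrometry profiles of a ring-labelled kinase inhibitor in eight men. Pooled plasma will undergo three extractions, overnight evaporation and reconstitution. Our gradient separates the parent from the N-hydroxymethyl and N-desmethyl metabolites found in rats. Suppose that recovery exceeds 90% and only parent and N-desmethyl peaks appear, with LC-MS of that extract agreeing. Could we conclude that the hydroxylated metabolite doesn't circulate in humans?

Most people would ask whether it was hiding beneath another peak, but your gradient resolves these compounds.

I would look at the time between thawing and injection. Molecules that can change go on doing so while we handle them, and a late measurement favours whatever they turn into. Crystallographers meet this when a purified single protein slowly pairs up in the refrigerator, so that the tube no longer holds what was collected.

Your N-hydroxymethyl compound can lose formaldehyde and become the N-desmethyl metabolite, which you expect anyway. The ring label would stay put, so recovery would remain excellent, and LC-MS of the same extract would inherit the error. You could wrongly declare a species difference and overstate the N-desmethyl share.

Breakdown during this kind of workup is the probable reason that a circulating metabolite can go missing, although the evidence is thin and the responsible step unknown. For now, you could say only "not detected in processed extracts".

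Set aside frozen aliquots across the sampling times before you pool. Prepare them by a single cold protein precipitation with no drying, and analyze them promptly by high-resolution LC-MS beside the full preparation. Confirm identities by retention time and fragmentation, then compare metabolite-to-parent ratios. If the hydroxylated compound appears only in fresh aliquots, list it as circulating but unquantified, and treat the N-desmethyl peak as a possible sum of both.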